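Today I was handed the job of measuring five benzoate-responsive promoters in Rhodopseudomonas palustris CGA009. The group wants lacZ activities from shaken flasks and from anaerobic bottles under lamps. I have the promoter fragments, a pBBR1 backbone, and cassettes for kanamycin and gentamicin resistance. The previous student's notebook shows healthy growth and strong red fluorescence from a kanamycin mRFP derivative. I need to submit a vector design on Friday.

The usual approach would be to keep kanamycin and accept growth plus signal as proof that selection works. Its flaw is that both can persist when most cells apparently have no plasmid. The notebook cannot reassure me, since pBBR1-mRFP does equally well with either marker in this strain. Changing to lacZ, or to an RSF1010 origin, can take kanamycin cultures below one plasmid per chromosome.

I will therefore propose gentamicin at 300 µg/mL, with these checks before the full set is built.

1. I will challenge wild type with each drug in flasks and bottles, log the time until growth stops, and plate without antibiotic for ten days. The plating matters because a bottle that stays clear can still hold living cells.
2. I will point the marker away from lacZ or separate them with an rrnC terminator. Otherwise, marker transcription could supply most of my signal.
3. I will pilot one real promoter-lacZ fusion on pBBR1 with each marker.
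4. I will prepare total DNA at mid-exponential phase and quantify the marker and dxs by qPCR, accepting standard curves of 90–110% efficiency. Marker copies divided by dxs copies is my deciding number, and anything below one fails.
5. I will compare independent transformants and revived stocks. Any fluorescent controls will also go through the cytometer for a count of dark cells.
6. I will repeat the checks under the lamps, keeping the enzyme assay because mRFP needs oxygen. Gentamicin's advantage for phototrophic maintenance is only inferred, so I need my own copy numbers there.

If a version fails, I will change its marker before considering a higher dose, which costs growth with no demonstrated gain. My fallback is integration into the native plasmid, where I would have to confirm that the site stays fully segregated in the light.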